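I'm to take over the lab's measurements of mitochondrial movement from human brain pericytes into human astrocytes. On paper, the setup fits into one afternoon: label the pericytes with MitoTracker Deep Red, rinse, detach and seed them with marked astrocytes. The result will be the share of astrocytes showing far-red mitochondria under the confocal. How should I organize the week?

The setup needs two days. Pericytes seeded so soon after labeling hand dye to astrocytes passively, and I'd risk counting the astrocytes' own mitochondria as imports. What matters most is the washout time. About 24 hours leaves almost no passive staining, and I'll still be able to see the pericyte mitochondria.

On Wednesday, then, I'll give the attached pericytes 20 minutes in complete medium with 100 nM MitoTracker Deep Red FM. They'll get plenty of PBS washes and five changes of growth medium before going back into the incubator without dye.

At the same hour on Thursday, I'll rinse with PBS, trypsinize, spin and wash the pellet twice. Then I'll count the cells and seed one pericyte per astrocyte.

Stacks will tell me whether a labeled mitochondrion lies within an astrocyte, though not where it came from. I'll want movies of mitochondria crossing between cells to back up the counts. I'll book the hood for both days and add a time-lapse session to my confocal slot.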